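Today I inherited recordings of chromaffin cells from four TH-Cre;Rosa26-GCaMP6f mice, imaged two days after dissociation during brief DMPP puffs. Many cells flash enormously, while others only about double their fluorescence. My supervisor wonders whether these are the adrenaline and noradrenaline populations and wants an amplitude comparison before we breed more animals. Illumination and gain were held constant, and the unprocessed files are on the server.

Each baseline is built from resting GCaMP light, G, plus cellular autofluorescence, A, which survives subtraction of cell-free background. A true fold change R therefore reaches me as 1 + (R − 1) × G/(G + A). GCaMP6f is faint at rest, and TH-Cre can give uneven expression even with this reporter. If G were 7% of baseline, fifteenfold would read as twofold. Comparing ratios directly could thus manufacture two cell types.

I need the baselines back. I will plot amplitude against background-subtracted F0, then examine rise time, half-width, noise and bleaching. Dim cells with normal kinetics would point to scarce indicator. Bright cells with small ratios would suggest raised resting calcium, while equal baselines or different kinetics would keep physiology in play.

If brightness separates them, I will tabulate counts, amplitudes and kinetics for high and low basal fluorescence separately. Brightness is only a proxy and the mechanism is unproven, so I want GFP and tyrosine hydroxylase staining. For breeding, I will propose Sox10-Cre for more even labeling and check several animals.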